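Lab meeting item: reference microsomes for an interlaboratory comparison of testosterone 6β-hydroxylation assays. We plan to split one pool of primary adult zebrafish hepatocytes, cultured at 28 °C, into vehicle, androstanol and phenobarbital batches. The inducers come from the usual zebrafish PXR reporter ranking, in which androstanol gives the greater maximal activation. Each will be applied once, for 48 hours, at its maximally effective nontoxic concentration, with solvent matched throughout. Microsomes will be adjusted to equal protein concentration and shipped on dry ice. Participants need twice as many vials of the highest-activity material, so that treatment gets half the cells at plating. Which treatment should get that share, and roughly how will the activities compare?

The reporter ranking points to androstanol, but I need the treatment that leaves the most CYP3A protein after 48 hours. That depends on sustained receptor activation, and primary hepatocytes can clear compounds that persist in ordinary reporter cells.

Androstanol is a lipophilic steroid with a free hydroxyl group, making it a good candidate for glucuronidation and sulfation. Assuming around 10 µM and a million cells per millilitre, I have only 10 nmol per million cells. A plausible clearance of 10 µL per minute per million cells gives a half-life of about 70 minutes. That rate is a guess for zebrafish cells at 28 °C, but even tenfold slower clearance leaves just a quarter of the dose at 24 hours and about 6% at harvest. With one application, I therefore expect a fading pulse of transcription.

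Phenobarbital is generally used at hundreds of micromolar to millimolar concentrations and is metabolised slowly. Removing the same 10 nmol would consume only a percent or two of that supply, so it should remain near its maximally effective concentration throughout.

Could an early androstanol pulse still win? CYP protein outlasts the signal, but with a half-life on the order of a day, an early gain would partly decay while phenobarbital-treated cells kept accumulating enzyme. On that assumption, eight hours of induced synthesis leaves less than a tenth as much extra protein at harvest as continuous synthesis at the same rate. Persistent messenger RNA would narrow the gap, but a two- or threefold reporter advantage probably wouldn't close it. Matched solvent and nontoxic doses remove two other explanations for a difference, and equalising total protein preserves differences in CYP enrichment.

Giving androstanol the large share therefore risks making too few vials of the best material. I'll give phenobarbital half the cells and the others a quarter each. Resting on my clearance estimate, I expect phenobarbital to be highest, perhaps around twice to a few times vehicle, with androstanol near or modestly above vehicle.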